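Dear colleague,

A filter tailored to familiar positives will discard the unfamiliar ones. The program FTMap finds drug-binding pockets by counting clusters of simulated probes. Its cutoff, taken from soluble proteins, rejects many real pockets in membrane receptors, probably because competing sites draw probes away.

Likewise, the variant caller Clair3, in strict haploid mode, expects one allele per bacterial site. For unknown reasons it labels some true mutations as mixed, then silently drops them. Both filters lose a particular class of truth.

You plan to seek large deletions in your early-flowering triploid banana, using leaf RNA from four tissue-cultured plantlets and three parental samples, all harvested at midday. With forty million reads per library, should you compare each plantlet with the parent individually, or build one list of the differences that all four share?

The shared list also imposes a picture of a true positive, namely one that appears everywhere. But plantlets may be chimeric or carry different deletions. These events are your low-scoring pockets and dropped calls, and they can include the deletion most widespread in the line.

Take the individual comparisons, and save the shared list for point markers. Accepting every isolated call would admit noise, so let consecutive genes corroborate one another, allowing partial allele loss, and compare parental samples to gauge background. Confirm a couple of sites per region in genomic DNA, then genotype several dozen plantlets and several organs from each before calling any deletion rare.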